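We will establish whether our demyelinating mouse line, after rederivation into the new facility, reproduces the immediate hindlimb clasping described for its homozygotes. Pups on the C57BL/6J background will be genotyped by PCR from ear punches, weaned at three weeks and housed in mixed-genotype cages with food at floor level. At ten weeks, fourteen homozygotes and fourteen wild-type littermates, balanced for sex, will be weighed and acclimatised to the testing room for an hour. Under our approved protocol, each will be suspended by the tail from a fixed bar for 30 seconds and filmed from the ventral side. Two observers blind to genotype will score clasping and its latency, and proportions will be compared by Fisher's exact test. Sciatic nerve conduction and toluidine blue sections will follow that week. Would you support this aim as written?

Thirty seconds is a short observation, so I first compare it with how quickly the behaviour should appear. Clasping described as immediate ought to begin within roughly five seconds, leaving a generous margin even if rederivation has somewhat delayed it. Latencies may bunch near zero, which would hamper grading severity, but here that result would simply confirm the description. Ordinary video resolves the timing easily.

The background raises a specific worry, because C57BL/6J mice tend to climb their tails when suspended. That can spoil immobility tests lasting six minutes. Here the opportunity is about a twelfth as long, and immediate clasping should precede most climbing. A control that climbs later will already have shown its initial hindlimb splay, and ventral filming should distinguish grasping the tail from retracting the limbs. I see no need for an anti-climbing device.

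I also wonder whether weakness could prevent homozygotes from clasping, or whether the worst affected could be lost before ten weeks. Clasping is the described phenotype of this line, however, and nothing given suggests paralysis or early death. Floor-level food reduces the risk of undernutrition, and weighing would reveal poor condition. If clasping is absent, conduction and histology that same week will help separate a lost behavioural sign from a lost neuropathy. Because those procedures come afterwards, anaesthesia and nerve sampling cannot affect the behaviour.

Could occasional clasping in wild types erase the contrast? As a rough illustration, ten of fourteen homozygotes against one of fourteen controls gives a Fisher probability near 0.001, so the design tolerates both incomplete penetrance and some background. A subtle phenotype could be missed, but that would already differ from the striking one being checked. Littermates in mixed cages also share the new facility's conditions.

I would support the aim and go ahead as planned. I am fairly confident that climbing, weakness and the short observation pose little risk of a misleading answer about whether immediate clasping has survived rederivation.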